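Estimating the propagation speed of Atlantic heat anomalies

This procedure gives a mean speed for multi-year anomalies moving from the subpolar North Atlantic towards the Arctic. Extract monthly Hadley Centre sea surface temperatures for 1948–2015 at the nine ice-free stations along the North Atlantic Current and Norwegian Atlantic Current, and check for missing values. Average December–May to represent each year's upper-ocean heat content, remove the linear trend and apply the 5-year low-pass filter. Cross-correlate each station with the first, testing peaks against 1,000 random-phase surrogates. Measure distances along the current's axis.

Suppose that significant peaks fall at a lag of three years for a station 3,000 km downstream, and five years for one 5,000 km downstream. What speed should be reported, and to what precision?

Report a mean speed of about 3 cm/s, or roughly 1,000 km per year, to one significant figure.

Both stations give the same value, since 3,000 km in three years and 5,000 km in five each work out at 3.2 cm/s. The second digit is not justified, because annual data resolve lags only to about half a year either way. That alone allows roughly 2.7–3.8 cm/s at the nearer station and 2.9–3.5 cm/s at the farther one. These ranges are not confidence intervals, and the broad peaks of filtered series make the timing somewhat less certain still.

Choosing December–May over a shorter winter window would matter only if it moved the peaks by a year or more. In these waters, deep mixing ties surface temperature to the same upper-ocean heat store from winter well into spring. The window is also identical at every station, and the filter removes most of the year-to-year noise that would distinguish one window from another. The estimate of about 3 cm/s therefore stands.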